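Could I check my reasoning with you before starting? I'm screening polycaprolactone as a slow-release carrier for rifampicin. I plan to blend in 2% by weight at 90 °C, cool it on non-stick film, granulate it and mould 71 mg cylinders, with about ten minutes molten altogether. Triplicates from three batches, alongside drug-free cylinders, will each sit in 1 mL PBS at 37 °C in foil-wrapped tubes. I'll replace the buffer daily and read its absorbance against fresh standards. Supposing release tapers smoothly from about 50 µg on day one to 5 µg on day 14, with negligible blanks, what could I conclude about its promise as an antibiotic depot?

At face value, that looks like useful sustained release. Each cylinder holds about 1.4 mg, and your taper would total roughly 0.2 to 0.3 mg, so around 15 to 20% has left by day 14. Even 5 µg/mL is far below saturation, and it is roughly a hundred times or more the MIC of susceptible staphylococci.

What gives me pause is that degraded rifampicin can still be coloured, so could you be counting inactive drug? Ten minutes at 90 °C in a nearly dry melt is mild for a solid that decomposes around 185 °C. Some will oxidise or hydrolyse in warm PBS, but you exclude light and collect daily. That may bias the amounts modestly, whereas losing the antibacterial margin would take about 99% inactivation, which is implausible under these conditions.

So the reading holds. Polycaprolactone is a promising carrier, releasing rifampicin for at least two weeks at concentrations expected to inhibit susceptible staphylococci in your 1 mL system, with most of the load still unreleased. It merits moving on to antibacterial testing.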